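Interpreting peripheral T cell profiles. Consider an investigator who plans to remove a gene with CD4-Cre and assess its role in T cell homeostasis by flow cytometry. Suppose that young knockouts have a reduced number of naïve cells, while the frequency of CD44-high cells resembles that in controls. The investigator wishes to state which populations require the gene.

Establish deletion separately in each population, at the age under study. Sort the CD4 and CD8 lineages into naïve, CD62L−CD44+ and CD62L+CD44+ cells, and distinguish floxed from deleted alleles by genomic PCR.

Counts alone fall short because escapees, cells that retain the gene, can occupy the CD44-high compartment. Neither youth, a normal frequency nor efficient deletion in naïve cells rules this out. A fully deleted subset is interpreted normally, and a mixed one after its undeleted cells are subtracted. A subset taken over by escapees is evidence that mutant cells fail to persist or compete.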